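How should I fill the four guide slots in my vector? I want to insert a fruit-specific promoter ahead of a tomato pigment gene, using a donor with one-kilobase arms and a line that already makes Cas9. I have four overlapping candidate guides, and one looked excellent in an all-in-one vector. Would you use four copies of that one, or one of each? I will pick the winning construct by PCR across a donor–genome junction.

Filling every slot and counting junction bands is the usual plan, but it can lose correct insertions without showing it. If one guide is already efficient, extra cassettes, whether identical or different, may cut no better and can make precise knock-ins several times rarer. Junction positives can stay common because imperfect insertions also amplify. I would proceed as follows.

1. Test each guide alone in your actual Cas9 line, measuring indels in about twenty transformants per guide. Performance in an all-in-one vector may not carry over.

2. Build the donor with one cassette of the winner and leave the other slots empty. This is the most important choice.

3. Keep separate tallies of junction-positive and precise plants. Call a plant precise only if primers outside both arms amplify the correct full-length allele.

4. If a few percent are precise, keep that construct. If yield is poor, say well under one percent, or you cannot test guides, consider three identical cassettes or four different guides. Also try the second-best guide alone, and always run the original in parallel. Reusing the same U6 promoter appears acceptable.

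5. Screen about 3/p transformants, where p is the precise fraction, for a 95% chance of at least one event. That means 150 at 2%, or 600 at 0.5%.

6. If you did add cassettes, check whether indel frequency and precise yield really rose. Use Fisher's exact test on precise counts, or a trend test across cassette numbers. Small counts make pairwise rankings shaky.

Treat those rates as rough guides. The evidence is thin and comes from Arabidopsis, other groups have had mixed outcomes, and the mechanism is unproven. Tomato or stronger Cas9 expression could change the answer, so let your own parallel comparison settle it.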